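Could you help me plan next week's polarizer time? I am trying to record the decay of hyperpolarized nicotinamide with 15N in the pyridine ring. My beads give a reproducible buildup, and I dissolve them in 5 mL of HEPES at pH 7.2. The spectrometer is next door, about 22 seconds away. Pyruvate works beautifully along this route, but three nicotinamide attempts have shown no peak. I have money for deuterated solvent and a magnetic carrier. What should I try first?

Save your money and change the pH. Neutral solution lets this nitrogen depolarize during the low-field walk. Make up 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH in H2O at pH 13, and verify that the dissolved sample reads 12–13. Stopping at pH 9 sacrifices lifetime, even though that is already far above the pKa. You can skip carriers and protective agents. Heavy water will not fix neutral runs, and it reduces signal and T1 in alkaline ones. Success elsewhere has been uneven, so test this against one HEPES run.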